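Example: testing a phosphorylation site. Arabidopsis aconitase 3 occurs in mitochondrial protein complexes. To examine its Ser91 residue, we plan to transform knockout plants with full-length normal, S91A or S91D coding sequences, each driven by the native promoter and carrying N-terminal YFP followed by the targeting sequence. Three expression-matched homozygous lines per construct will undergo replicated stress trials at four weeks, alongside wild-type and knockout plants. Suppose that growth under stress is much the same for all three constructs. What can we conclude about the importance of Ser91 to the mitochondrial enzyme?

Similar growth would only tell you about the mitochondrial enzyme if all three proteins reached mitochondria, so I would first look at the order of the fusion. A mitochondrial presequence normally has to be at the extreme N terminus to engage the import machinery and lead the chain into the matrix. Your constructs put about 240 residues of YFP ahead of it, which is likely to block most or all import. The proteins would probably accumulate in the cytosol, and matching lines by transcript level, total protein or fluorescence would not reveal the problem.

The wild-type and knockout comparisons help only partly. If all three constructs resemble the knockout, they have simply failed to complement it. If they resemble wild type, the rescue could come from cytosolic activity, since aconitase 3 also works in that compartment and other aconitase isoforms remain in the mitochondria. Either way, normal, S91A and S91D lines could grow alike whatever Ser91 does in the matrix.

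You might also wonder whether bulky YFP would disturb assembly into complexes. That is possible, but secondary here, because a protein that is not imported never meets its mitochondrial partners. Any that was imported and processed normally would lose YFP along with the presequence.

You could therefore conclude essentially nothing about the importance of Ser91 to the mitochondrial enzyme. Before making the lines, I would move the tag to the C terminus or use untagged constructs, leaving the presequence free. Confirm import and processing by immunoblotting protease-treated, purified mitochondria, match lines on mitochondrial protein, and check that the normal construct restores activity, complex formation and a measurable knockout stress phenotype. Similar growth would then suggest that Ser91 phosphorylation is dispensable for growth under those stresses.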